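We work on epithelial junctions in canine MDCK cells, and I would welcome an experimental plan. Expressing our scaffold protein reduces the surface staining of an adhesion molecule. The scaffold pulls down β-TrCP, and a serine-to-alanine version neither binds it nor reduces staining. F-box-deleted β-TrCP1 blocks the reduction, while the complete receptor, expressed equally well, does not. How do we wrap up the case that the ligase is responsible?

For now, write that the effect needs an intact motif and is blocked by a fragment that binds it. Your substitution destroys the site and the fragment sits on it, so both could displace an unidentified partner. Matching expression does not help, because the two receptor forms need not occupy the site equally. Of the following steps, the last carries the most weight.

1. Silence canine β-TrCP1 and β-TrCP2 individually and jointly with independent siRNAs. Measure what remains, ideally as protein.
2. Confirm in those cells that a known β-TrCP task, such as stimulus-induced IκBα degradation, fails. If it continues, depletion may be too shallow.
3. For every treatment, divide staining with the scaffold by staining with empty vector. This corrects for baseline shifts caused by depletion.
4. Compare each ratio with one and with the control-siRNA ratio. A value near one means the effect is abolished, a value near the control means it is intact, and anything between means it is reduced. Confirm any loss by rescue with siRNA-resistant receptor.
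5. Assay adhesion, surface staining and total adhesion molecule separately, since degradation can stop while surface removal continues.
6. Knock out both paralogs and add the receptor back, testing normal scaffold, alanine mutant and empty vector in each line. The mutant shows how much activity never needed the motif.

If the two scaffolds become equivalent after knockout and separate again after add-back, the motif-dependent effect requires the ligase in your cells. If the normal scaffold retains an edge, that supports a ligase-independent use of the motif.

Do not stop early because the effect survives silencing, even if IκBα degradation fails. Different processes may need different amounts of ligase. This reasoning comes from HIV-1 Vpu in a few cell lines, where groups have reached different answers, so let your MDCK knockouts decide.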